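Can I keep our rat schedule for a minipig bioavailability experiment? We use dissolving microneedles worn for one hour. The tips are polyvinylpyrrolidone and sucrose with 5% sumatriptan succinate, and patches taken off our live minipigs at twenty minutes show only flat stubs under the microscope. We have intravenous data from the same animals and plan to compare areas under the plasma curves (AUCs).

Yes, keep the hour. Rat wear times become unreliable when tips consist mostly of poorly soluble drug, because these can take days to dissolve in living minipig skin and get pulled out with the backing. Yours hold a little soluble salt in a soluble matrix, and you have seen them disappear in the live target species well before removal. Longer wear arms are unnecessary. Sample early enough to catch the peak, follow the decline, and calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose).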